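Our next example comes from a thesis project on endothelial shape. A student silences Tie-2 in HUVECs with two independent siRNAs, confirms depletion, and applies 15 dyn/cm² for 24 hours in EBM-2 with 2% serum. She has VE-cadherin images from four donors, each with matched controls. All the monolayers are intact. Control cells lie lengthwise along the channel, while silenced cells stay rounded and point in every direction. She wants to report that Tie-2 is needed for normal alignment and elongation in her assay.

When would the choice of flow medium make us hesitate? It would if she had silenced VEGFR2, seen no change and declared it dispensable. That knockdown impairs HUVEC alignment and elongation in M199 but spares both in EBM-2 with 2% serum, so such a claim calls for comparing the two bases.

Her target, however, is Tie-2, which these cells require in either medium, and her defect is already visible. There is no hidden phenotype for a second medium to uncover. She can go straight to the ordinary analysis.

She should fit an ellipse to each cell border, covering more than 500 cells and at least five fields in every channel. Dividing the major axis by the minor axis gives elongation, and the angle to the flow gives the parallel and perpendicular fractions, reported separately. She then summarizes each channel and compares knockdowns with their donor-matched controls, since neighboring cells are not independent replicates. If the numbers bear out the images, her reading is right, and she can write it up with her flow conditions stated as usual.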